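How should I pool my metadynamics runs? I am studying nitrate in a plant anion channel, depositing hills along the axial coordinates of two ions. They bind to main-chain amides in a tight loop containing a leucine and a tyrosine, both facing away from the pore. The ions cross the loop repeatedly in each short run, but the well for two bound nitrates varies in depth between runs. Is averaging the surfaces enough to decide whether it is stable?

Look at the leucine and tyrosine torsions before averaging. A side chain can govern a site through its own backbone, even while facing elsewhere. Your hills accelerate only the ions, so a rarely turning side chain leaves each run with an accidental mixture of rotamers. Averaging preserves those arbitrary weights and can flatten a real well.

Plot every loop residue's torsions against time and nitrate occupancy. If one switches rarely, repeat the metadynamics once for each of its rotamers, with a dihedral restraint just firm enough to hold it there. These separate surfaces are the main remedy. Label each by rotamer, and do not compare their absolute heights.

Next, hold the loop empty, singly loaded and doubly loaded, and calculate the torsion's free energy in each condition. Begin from each rotamer and require matching curves. Whichever rotamer deepens the two-nitrate well should become more favorable under double loading.

Support for this mechanism comes mainly from simulations of F357 in CLC-ec1, so let your own traces decide. Torsions that switch frequently at every occupancy can stay free.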